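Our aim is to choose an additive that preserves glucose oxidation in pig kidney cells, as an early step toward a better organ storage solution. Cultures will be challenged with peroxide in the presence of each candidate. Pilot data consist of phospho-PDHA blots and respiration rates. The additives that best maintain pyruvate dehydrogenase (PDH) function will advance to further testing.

Candidates will be ranked by PDH activity per milligram of mitochondrial protein, expressed as challenged divided by unchallenged for each additive. Isolation buffers will include phosphatase inhibitors and exclude reducing agents.

Neither weaker phosphorylation nor faster respiration will earn credit. Peroxide probably inhibits PDH through reversible oxidation of three DLAT cysteines even when PDHA is dephosphorylated, and glutamine metabolism can raise oxygen demand simultaneously. Those readouts could therefore favor an ineffective additive.

Because the evidence is mixed and comes largely from human cells, we will first check that peroxide alone lowers activity in these cultures.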